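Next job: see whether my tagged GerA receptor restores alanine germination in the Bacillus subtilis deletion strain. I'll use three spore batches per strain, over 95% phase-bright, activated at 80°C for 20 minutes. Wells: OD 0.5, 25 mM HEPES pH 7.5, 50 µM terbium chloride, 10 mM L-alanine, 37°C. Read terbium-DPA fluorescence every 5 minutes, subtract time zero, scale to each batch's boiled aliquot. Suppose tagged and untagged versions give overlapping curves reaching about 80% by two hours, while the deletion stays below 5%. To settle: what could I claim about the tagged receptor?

Terbium fluoresces when it binds DPA released from germinating spores, and scaling to each boiled aliquot corrects for differences in spore number and DPA content. The deletion staying below 5% shows that neither heat activation nor the other receptors produce appreciable release here, so the 80% depends on the GerA I put back. Three batches per strain make a quirk of one preparation unlikely.

Could 10 mM alanine, which is near saturation, hide a defect? It could conceal a modest loss of alanine sensitivity, but that would matter only if I claimed an unchanged affinity. My question is whether germination is restored. I also have the full time course, and a seriously impaired receptor should give a longer lag or slower rise than the untagged version. The curves overlap instead.

I could claim that the tagged GerA receptor is functional and complements the deletion. At 10 mM L-alanine, it restores germination with the same kinetics as the untagged receptor, releasing about 80% of the spores' DPA within two hours.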